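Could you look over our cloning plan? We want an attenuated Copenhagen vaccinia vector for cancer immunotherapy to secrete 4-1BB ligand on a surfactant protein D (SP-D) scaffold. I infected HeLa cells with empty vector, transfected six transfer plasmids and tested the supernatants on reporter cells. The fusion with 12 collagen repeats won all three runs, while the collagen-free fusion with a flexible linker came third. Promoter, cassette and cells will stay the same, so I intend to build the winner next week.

Build two viruses in parallel: your winner and the collagen-free linker design, keeping its N-terminal peptide and coiled coil for oligomerisation. Collagen-containing SP-D fusions can lead after transfection yet be poorly expressed from the viral genome, even with identical cassettes and cells. Repeating the screen cannot reveal this, and a second collagen design is a weak backup because both may fail together.

1. Verify both stocks by sequencing, and titre them.
2. Infect HeLa cells side by side, matching multiplicity of infection and harvest time.
3. Titrate these supernatants alongside your saved screening samples. Score the dilution factor giving a fixed, unsaturated signal, and compare the ratio between designs in each setting.
4. Run a reducing immunoblot against a shared epitope. Weak bands indicate low yield, while normal bands with low activity suggest faulty function or assembly.
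5. Choose the recombinant with the highest reproducible activity per volume, and confirm that it replicates like the empty vector.

I would tentatively expect better expression without collagen. The evidence covers only one fusion partner, so let your own viruses decide.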